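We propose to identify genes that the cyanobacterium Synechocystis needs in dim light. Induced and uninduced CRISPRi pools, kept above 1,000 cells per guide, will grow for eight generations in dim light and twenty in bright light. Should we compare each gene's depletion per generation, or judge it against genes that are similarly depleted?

Random loss of guides is the obvious concern, but your coverage answers it. I am more troubled that the first option decides beforehand how two measurements relate. Fitted effects inherit the faults of such decisions. Squeezing brain scans into too few networks, for example, probably creates connections that aren't there. Here, depletion that fails to keep pace with generations would masquerade as a dim-light requirement, and depletion that starts late as a bright-light one.

I can only suspect this in your library, so plot bright against dim log2 fold changes. A straight line of slope 2.5 would justify division. Otherwise take the second option, provided that most guides behave alike under both lights. Add culture generations to each log2 fold change to estimate strain doublings, align all induced samples by cyclic LOESS, and turn the aligned values back into counts before testing the light-by-induction interaction.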